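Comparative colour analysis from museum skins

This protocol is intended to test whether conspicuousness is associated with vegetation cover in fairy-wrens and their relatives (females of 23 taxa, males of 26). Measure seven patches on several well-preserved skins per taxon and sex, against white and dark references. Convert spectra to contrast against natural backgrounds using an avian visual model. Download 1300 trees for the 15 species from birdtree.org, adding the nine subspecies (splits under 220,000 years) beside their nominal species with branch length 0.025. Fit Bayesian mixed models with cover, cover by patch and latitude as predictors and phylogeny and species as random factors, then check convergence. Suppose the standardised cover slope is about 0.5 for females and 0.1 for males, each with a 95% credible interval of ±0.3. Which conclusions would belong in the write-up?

Report that females are more conspicuous where cover is greater (slope 0.5, interval 0.2 to 0.8), allowing for latitude and ancestry. Males show no clear association (0.1, interval −0.2 to 0.4), although a modest one remains possible. The female interval excludes zero and the male interval does not, but the difference between sexes is only suggestive, at roughly 0.4 ± 0.42 if the estimates are independent.

The arbitrary subspecies branch length would matter if plausible alternatives appreciably changed the expected similarity among taxa. These trees are scaled in millions of years, so 0.025 represents 25,000 years, against a maximum of 0.22. On a tree roughly 10 million years deep or more, subspecies share about 98% or more of their history under either value. The species random factor also accounts for their resemblance. The choice is therefore too small to create the female slope or conceal a strong male one, and both estimates can be reported as fitted.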